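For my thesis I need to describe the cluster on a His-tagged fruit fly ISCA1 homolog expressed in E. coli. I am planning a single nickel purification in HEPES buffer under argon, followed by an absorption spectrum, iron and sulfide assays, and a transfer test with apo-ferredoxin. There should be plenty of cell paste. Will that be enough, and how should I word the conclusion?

A single oxygen-free preparation is customary, but it assumes that excluding air cannot hurt. Mouse His-ISCA1 can precipitate under those conditions yet purifies loaded in air, while its paralog ISCA2 does fine anaerobically. Family resemblance will not settle your case.

Divide one pellet between air and argon, keeping buffers, temperature and timing alike. Overlay the spectra before looking at yield, because air can leave a protein loaded with an altered cluster. Resolve ambiguity by resonance Raman or Mössbauer spectroscopy. Keep your loading assays and transfer test too, as groups get different answers for ISCA1.

Should the argon half precipitate, you could safely write, "Soluble, loaded protein was recovered only in air under these conditions." Writing "the protein needs oxygen" would overreach, as would calling its cluster the form in fly mitochondria. In that event, confirm the type in E. coli by whole-cell Mössbauer spectroscopy of ⁵⁷Fe-labeled cultures, induced and uninduced.

If both halves survive, take the route giving more soluble, loaded protein when the spectra agree, and stay with argon when they do not.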